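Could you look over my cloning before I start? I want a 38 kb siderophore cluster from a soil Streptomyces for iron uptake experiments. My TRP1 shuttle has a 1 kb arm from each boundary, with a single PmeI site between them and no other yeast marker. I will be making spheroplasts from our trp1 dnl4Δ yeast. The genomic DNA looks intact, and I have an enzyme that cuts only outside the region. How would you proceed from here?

I would go ahead with the vector you have.

The usual worry with a plain long-arm vector is that yeast rejoins its cut ends, so most colonies contain no insert. Where that happens, you can place a pADH1-URA3 cassette between the arms, cut between promoter and gene, and kill cells carrying reclosed plasmid with 5-fluoroorotic acid. Your host, though, lacks DNL4, the ligase required for classical end joining. That route is already closed while homologous recombination remains intact, so the cassette would add little.

1. Check your map once more. Both arms should lie inside the genomic restriction fragment, in their native order and orientation. The boundaries should take in the entire upstream regions of the outermost genes.
2. Digest the genomic DNA, handling it gently with wide-bore tips so that the 38 kb region stays whole.
3. Cut the vector thoroughly with PmeI and gel-purify the linear form. Take the most care here, because surviving circles transform well and need no ligase.
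4. Transform spheroplasts with 0.1–0.2 µg of vector and 2–4 µg of digested DNA. Select in sorbitol-containing agar without tryptophan.
5. Run two controls alongside. A circular TRP1 plasmid will tell you whether the cells are competent, and cut vector alone will reveal background from incomplete digestion or occasional repair by other routes.
6. Screen colonies by PCR for the left end, middle and right end of the cluster. Do this even if only a handful grow, and pool them if there are many.
7. Move positive plasmids into E. coli and confirm them by restriction digestion.

If the plate with cut vector alone is crowded, repeat the digest and verify the strain's genotype before you consider redesigning anything.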